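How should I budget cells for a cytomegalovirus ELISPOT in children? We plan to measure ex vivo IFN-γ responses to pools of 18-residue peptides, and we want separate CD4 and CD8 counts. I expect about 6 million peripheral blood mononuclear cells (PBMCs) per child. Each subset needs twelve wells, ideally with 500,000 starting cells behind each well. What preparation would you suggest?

CD8 cells still carrying their selection beads give about as many spots as CD4-depleted PBMCs. That is established for known herpes simplex virus 2 responses with M-450 Dynabeads, so it needs checking for cytomegalovirus. The check is worthwhile, since two depletions would take 12 million cells and one separation takes six.

Mix the PBMCs with about five washed M-450 anti-CD8 beads per expected CD8 cell for 20 minutes at 4°C, then apply the magnet. Keep the unbound cells and wash the bound cells twice. Resuspend each fraction in 1.2 ml and plate 100 µl per well for 24 hours.

Give the bound CD8 cells 3.3 µg/ml of each peptide, as their responses fade at a tenth of that. Give the unbound cells 0.33 µg/ml, as the higher dose lowers CD4 counts. Don't select with anti-CD4 instead, because bead-selected CD4 cells lose signal.

First compare bound cells with CD4-depleted PBMCs in two or three known responders, one weak, using equal starting numbers, replicates at 3.3 µg/ml and DMSO controls. If counts agree within replicate scatter and background is low, switch. Otherwise, keep both depletions.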